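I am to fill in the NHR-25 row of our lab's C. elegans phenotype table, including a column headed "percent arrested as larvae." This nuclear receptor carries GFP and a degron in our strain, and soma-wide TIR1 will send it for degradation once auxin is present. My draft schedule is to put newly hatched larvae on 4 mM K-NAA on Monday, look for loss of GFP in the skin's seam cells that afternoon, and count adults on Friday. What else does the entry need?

A rushed entry would say zero, and readers would conclude that larvae can grow up without NHR-25. In this kind of strain, 4 mM K-NAA causes no arrest, but the auxin IAA at 4 mM stops most larvae. Adults have abnormal gonads on either, so Friday's plates would even reassure me that the treatment had worked. So would the microscope, because at 1 mM K-NAA empties seam cells of NHR-25 no more slowly than IAA. Perhaps depletion differs in whichever cells control the arrest, but that is only a guess.

I therefore need four kinds of plate: 4 mM K-NAA, no additive, 4 mM IAA, and ethanol matched to the IAA plates, which is 1% with a 400 mM stock. One synchronized batch gets shared among them. The TIR1-only parent goes on all four as my toxicity control. I'll wait at least two hours before imaging, then follow at least 100 worms per condition through day four for arrest, stage and gonad shape.

I'll confirm any difference on newly poured plates and give NHR-25 two rows in the table, one for each auxin.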